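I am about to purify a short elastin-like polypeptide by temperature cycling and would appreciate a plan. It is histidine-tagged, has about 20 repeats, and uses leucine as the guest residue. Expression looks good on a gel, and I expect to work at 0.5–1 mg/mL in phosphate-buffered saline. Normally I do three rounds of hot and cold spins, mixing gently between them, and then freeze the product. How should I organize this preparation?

Build the day around two habits: keep the protein warm as briefly as possible, and sonicate it on ice before any cold spin that follows heating. Chains like yours assemble at roughly 15–20 °C but may not come apart even at 5 °C. Gentle mixing works for much longer versions, whereas yours could end up in the waste with the contaminants.

First, try to replace your three rounds with one. Lyse in 8 M urea and use metal-affinity purification to do most of the cleanup.

Second, once it is in your cycling buffer, warm it only until it aggregates. Have the centrifuge ready, and chill the pellet the moment it comes out. Even room temperature can be above the transition.

Third, take up the pellet in ice-cold buffer, allowing more than 2.5 mL per milligram. Try to remain below 0.4 mg/mL for the whole cycle, because diluting afterward may not reverse precipitation.

Fourth, give the suspension 30 minutes in an iced sonication bath. Top up the ice, and allow longer for a stubborn pellet.

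Fifth, check it before spinning the batch. By dynamic light scattering at 5 °C, using a prechilled cuvette, dissolved chains should read below about 10 nm. Aggregates read in the hundreds of nanometers or higher. Impurities can confuse this reading, so for a crude preparation, spin a little and look for your band in both fractions on a gel.

Sixth, if product is still insoluble, add more cold buffer and sonicate again. Do the cold spin once it has dissolved.

Finally, repeat the sonication when you thaw a concentrated stock.

I cannot promise a yield. This advice rests on practical experience with one construct family, and other groups' results are mixed. Try a small portion first, especially if you go beyond 1 mg/mL.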